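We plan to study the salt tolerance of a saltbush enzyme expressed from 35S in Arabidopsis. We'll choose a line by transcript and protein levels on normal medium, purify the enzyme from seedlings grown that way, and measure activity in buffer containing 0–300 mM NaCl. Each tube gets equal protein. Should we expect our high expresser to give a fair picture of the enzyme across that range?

Best answer: Yes, though it sounds like a risky design, with expression checked before a challenge and assumed to last through it. In living seedlings, salt can reduce a 35S-driven transcript enough to disguise a useful gene, so whole-plant tests need lines chosen by expression under stress.

For that to matter, cells must still be supplying the protein when the salt arrives. Your tubes contain purified enzyme, with no transcription or translation to interrupt. Changes in activity will reflect what salt does to the enzyme and its reaction. Choose your best producer on normal medium, purify, and run the series.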